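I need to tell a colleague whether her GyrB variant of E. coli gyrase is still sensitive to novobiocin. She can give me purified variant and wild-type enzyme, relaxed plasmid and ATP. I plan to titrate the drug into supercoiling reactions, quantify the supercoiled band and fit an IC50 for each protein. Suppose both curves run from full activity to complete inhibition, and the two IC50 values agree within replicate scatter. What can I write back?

Before answering, I should ask whether an unchanged IC50 could conceal resistance. It can with a poison such as gepotidacin, which traps gyrase on cleaved DNA. An E. coli gyrase variant can keep normal midpoints for that drug while its maximal induced cleavage collapses. In that setting I would also compare baseline-subtracted cleavage plateaus, as percentages of input DNA.

Her drug, though, is novobiocin. It competes with ATP at GyrB and is a purely catalytic inhibitor. It doesn't work by trapping cleavage complexes, so a cleavage plateau has no bearing on her question. Loss of supercoiling is the relevant effect, and my assay measures that directly.

I'll run the two proteins side by side with the same ATP concentration, substrate and incubation time, using enzyme amounts within the assay's responsive range. I'll express activity relative to each drug-free control, fit the curves, and report the IC50 ratio with its uncertainty.

If the values agree as supposed, I'll write back that the purified variant is as sensitive to novobiocin as wild type.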